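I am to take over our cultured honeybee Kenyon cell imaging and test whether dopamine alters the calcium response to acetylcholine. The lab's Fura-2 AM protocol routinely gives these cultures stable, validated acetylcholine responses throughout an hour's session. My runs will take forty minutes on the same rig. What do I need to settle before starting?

An AM dye in cultured insect neurons makes me think of migratory locust cultures. There, several common AM indicators give so little usable cytosolic signal that a borrowed protocol can make responsive neurons seem quiet. If I were starting on those, I would reach for Cal-520 AM and verify it with an ionophore.

But I am borrowing nothing. Fura-2 already reports the very response I need, in these bee cells, for longer than my runs will last. Neither loading nor retention is limiting, and switching would cost me both the ratio measurement and comparability with the lab's other recordings.

My effort belongs in the dopamine design. I'll give an acetylcholine pulse, wash, apply dopamine or vehicle, and repeat the pulse. The vehicle dishes will account for ordinary rundown. From the background-corrected 340/380 nm ratio, I'll express each second response relative to the first, then compare treatments across independent cultures. I'm staying with Fura-2 AM and loading it exactly as the lab always does.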